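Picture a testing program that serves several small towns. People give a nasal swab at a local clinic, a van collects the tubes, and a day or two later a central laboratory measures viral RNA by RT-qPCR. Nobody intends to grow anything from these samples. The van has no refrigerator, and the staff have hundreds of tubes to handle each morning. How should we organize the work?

Put proteinase K in the tube before anyone is swabbed, at 0.4 mg/mL in 1 mL of nuclease-free water. You might expect it to spoil, but it keeps for a couple of weeks unrefrigerated. Waiting until delivery gives nasal RNases the whole journey to act and makes you open infectious tubes. With enzyme already present, expect RNA to last about three days at room temperature. Then heat the tube, still capped, for half an hour each at 37°C and 75°C. The evidence is slim, so validate inactivation and check paired patient swabs.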